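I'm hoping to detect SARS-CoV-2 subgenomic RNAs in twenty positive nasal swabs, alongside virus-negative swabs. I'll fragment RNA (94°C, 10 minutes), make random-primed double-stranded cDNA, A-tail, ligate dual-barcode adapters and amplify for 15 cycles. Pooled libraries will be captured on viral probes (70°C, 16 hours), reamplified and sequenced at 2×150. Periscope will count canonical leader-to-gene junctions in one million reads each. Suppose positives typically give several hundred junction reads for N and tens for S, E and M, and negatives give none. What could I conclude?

The main alternative to consider is that library preparation created the junctions. Reverse transcriptase can switch templates, ligase can join fragments, and incomplete PCR products can prime on other molecules. Virus-negative swabs cannot exclude these events, because they contain no viral fragments to join.

To explain the result, however, artefacts would have to attach the leader repeatedly to the particular sites upstream of N, S, E and M. Even if roughly 1% of a million reads were chimeric, those 10,000 joins would be spread over a 30,000-base genome. Only tens would involve the short leader, and far fewer than one would be expected at any particular canonical junction by chance. A-tailing further suppresses ligation between inserts, and capture itself makes no covalent joins. The shared regulatory core sequence could favour template switching at these sites, but it is short and is unlikely to yield hundreds of N junctions. The predominance of N also fits normal coronavirus transcription.

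A second consideration is barcode swapping during pooled reamplification, which could move real junction reads between samples. Dual barcodes limit this, and clean negatives processed in the same pools argue against transfer at the level of tens or hundreds of reads.

The result would therefore support the presence of canonical N, S, E and M subgenomic RNAs in the positive swabs, with N junctions the most abundant of those recovered. Capture and amplification make the ratios approximate. These RNAs show that viral transcription has occurred, but because they can persist, they do not establish ongoing replication or infectiousness at sampling.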